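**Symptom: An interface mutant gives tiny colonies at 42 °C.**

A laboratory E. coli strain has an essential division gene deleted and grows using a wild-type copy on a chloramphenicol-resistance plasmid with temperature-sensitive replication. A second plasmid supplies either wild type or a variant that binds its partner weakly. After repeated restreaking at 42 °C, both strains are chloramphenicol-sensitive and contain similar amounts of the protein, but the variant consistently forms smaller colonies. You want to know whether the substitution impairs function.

**Interpretation:** The straightforward reading holds, and the variant supports growth poorly at 42 °C.

Conditional hosts can mislead when they retain a heat-inactivated version of the protein being tested. That leftover protein may outcompete a weak binder for its partner and exaggerate a defect. In proteins that form dimers or larger assemblies, it may instead cover a defect up. Labs have seen differing outcomes, so such hosts should be checked against one lacking the resident protein.

Here, heat acts on replication of the covering plasmid. Chloramphenicol sensitivity indicates that this plasmid has been lost, the chromosome has no copy of the gene, and restreaking has diluted away any inherited protein. The variant is therefore already working alone.

**Action:** Keep this host and quantify the defect as usual. Grow several independent isolates of each strain in the same medium at 42 °C, measure exponential growth rates, and divide the variant's rate by the wild-type rate. Report that ratio with its spread, the expression data and the assay temperature.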